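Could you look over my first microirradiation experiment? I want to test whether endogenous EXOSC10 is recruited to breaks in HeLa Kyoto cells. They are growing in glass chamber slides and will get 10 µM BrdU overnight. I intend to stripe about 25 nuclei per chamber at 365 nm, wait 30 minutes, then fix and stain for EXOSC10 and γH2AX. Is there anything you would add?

Sensitizing, striping and staining usually underestimates EXOSC10 recruitment, because its intense nucleolar signal makes stripes difficult to distinguish. Add actinomycin D to 40 nM one hour before you irradiate, and maintain it through any medium change. This shuts down ribosomal RNA synthesis and sends EXOSC10 into the nucleoplasm, making stripes prominent. Dilute carefully, because the treatment must favour RNA polymerase I, and doses that also inhibit polymerase II impair recruitment. Confirm in an unirradiated chamber that nucleoli fade and the nucleoplasm brightens, then proceed as planned.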